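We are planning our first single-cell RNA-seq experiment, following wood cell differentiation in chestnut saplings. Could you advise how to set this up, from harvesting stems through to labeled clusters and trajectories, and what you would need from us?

I would run 10x 3' sequencing on protoplasts from three biological replicates, after a pilot to check that your chestnut digests cleanly. Allow a month for piloting before ordering kits.

- Harvest actively growing stems when the bark slips easily, pooling matching internodes from three saplings per replicate. Fix and freeze neighboring pieces for validation and backup.
- Peel the bark and digest both the wood surface and inner bark scrapings, since much of the cambium leaves with the peel. Start with 1.5% cellulase R-10, 0.4% macerozyme, 0.4 to 0.5 M mannitol and 20 mM MES at pH 5.7, shaking gently for one to three hours at room temperature. Add 1% PVP-40 because chestnut is rich in tannins.
- Strain at 40 micrometers and wash twice in mannitol at 100 to 200 g. Aim for over 85% viability and 1,000 cells per microliter.
- Target 8,000 cells per replicate and 40,000 read pairs per cell. Bulk RNA-seq of digested and intact tissue will flag genes induced by digestion.
- Map with Cell Ranger, remove poor cells and doublets, and cluster in Seurat, starting with 30 principal components and resolution 0.5.
- Label the endpoints first, ideally by correlating clusters with transcriptomes of rays, vessels and fibers microdissected from the frozen pieces. Use several orthologs each, including VND6/7 and XCP1 for vessels, SND1 for fibers, and ANT, PXY and WOX4 for cambium. Poplar rays can also express PXY and WOX4, and mistaking them for cambium reverses their trajectory. Chestnut may differ, so check your candidate cambium: photosynthesis genes and in situ signal following rays in tangential sections suggest ray parenchyma.
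- Fit trajectories with Slingshot, rooted in confirmed cambium or, failing that, the precursors where meristem gene sets peak, and find changing genes with tradeSeq. Analyze rays separately, as they have their own initials.

If the pilot browns or yields poorly, switch to nuclei from frozen scrapings. They give fewer genes per cell but better represent thick-walled stages and suit distant growing sites. Neither method captures dead, mature vessels or fibers.

From you, I would need the species or hybrid, reference genome, number and age of saplings, growing conditions, any treatments, budget, access to laser microdissection, and travel time to the 10x instrument. Most important is whether early fate decisions or late wall formation matters more, as the latter favors nuclei.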